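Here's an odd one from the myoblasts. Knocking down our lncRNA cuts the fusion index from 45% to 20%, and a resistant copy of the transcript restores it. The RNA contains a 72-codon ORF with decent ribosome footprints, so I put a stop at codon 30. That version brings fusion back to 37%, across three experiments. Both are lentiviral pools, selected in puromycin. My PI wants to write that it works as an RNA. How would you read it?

It leans towards an RNA function, but that claim is premature. The mutant gives about two thirds of the rescue and can still make 29 residues, which could be the active part. The shortfall could reflect a peptide contribution, noise, or less RNA through nonsense-mediated decay or unequal transduction.

Compare transgene RNA in both pools by qPCR, since puromycin doesn't equalise expression, and check whether the gap appears in every experiment. Then test a transcript lacking the start codon and any in-frame ATGs, alongside your stop mutant and a synonymously recoded ORF alone. If you also test the first 29 residues alone, leave them untagged, since even a small tag may inactivate so short a peptide.

If the untranslatable transcript rescues and the recoded ORF doesn't, your PI is right. The reverse means peptide, and partial rescue by each suggests both. For now, write that the full-length peptide is dispensable for most of the rescue, but the remaining fragment may be active.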